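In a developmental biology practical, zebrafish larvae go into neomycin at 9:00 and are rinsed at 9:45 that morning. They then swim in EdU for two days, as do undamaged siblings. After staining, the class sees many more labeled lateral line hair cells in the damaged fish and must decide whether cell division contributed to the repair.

1. When can adding EdU after the rinse hide regeneration?

It can do so after lengthy damage, such as 24 hours of gentamicin, probably because precursors pass through S phase before the label arrives.

2. Does that concern apply here?

No. The exposure took 45 minutes, and division peaks about 12 to 21 hours after injury, when EdU was available.

3. How should the class proceed?

They should count labeled hair cells in matching neuromasts, average per fish, and read the excess over undamaged siblings as evidence of proliferative repair.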